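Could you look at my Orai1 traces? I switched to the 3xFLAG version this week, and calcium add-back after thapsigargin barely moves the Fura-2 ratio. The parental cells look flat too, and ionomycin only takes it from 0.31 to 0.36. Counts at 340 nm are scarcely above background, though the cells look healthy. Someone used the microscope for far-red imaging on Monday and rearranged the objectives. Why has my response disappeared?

Going by your description, you are most likely imaging through an objective that transmits poorly at 340 nm. Many highly corrected lenses used for far-red work pass some 380 nm light but very little 340, leaving the numerator mostly background and the ratio nearly fixed. Flat parental cells and a tiny ionomycin response, which should be severalfold, point away from the FLAG tag.

I would check these in order:

1. Find the objective you used before, typically a Fluar, S Fluor or UApo/340. Read the barrel, because the software labels may no longer match the turret. Image one loaded coverslip through both lenses at identical settings. If the 340 counts return, you have found the fault.

2. If the lens is right, inspect the rest of the light path. Confirm that the Fura dichroic and roughly 510 nm emission filter are in place, that no UV blocker or neutral density filter was added, and that excitation really alternates. An ageing lamp or light guide also tends to lose 340 nm first.

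3. Compare the raw 380 nm counts with an old recording. If both channels are dim with the correct optics, suspect loading. Use a fresh aliquot of Fura-2 AM at 2 µM with 0.02% Pluronic for 30 to 45 minutes at room temperature, then wash and allow 20 minutes for de-esterification.

4. If both channels are bright but the ratio stays flat, remake the add-back solution with 2 mM calcium and no EGTA, and use fresh ionomycin at 2 to 5 µM. The 340 signal should rise as the 380 falls.

Look at this week's 380 nm traces on their own, too. A dip on add-back would suggest that calcium entry was there all along, though I wouldn't quantify those ratios. If the UV objective has gone missing, Fluo-4 with GFP filters will keep you going. Judge the FLAG construct against your previous one only once the parental cells respond again.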